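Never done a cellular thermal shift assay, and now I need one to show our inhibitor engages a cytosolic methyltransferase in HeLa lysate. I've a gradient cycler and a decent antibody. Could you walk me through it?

Find the melting curve first, then test whether your inhibitor shifts it. Lyse cells in detergent-free PBS with protease inhibitors by three freeze-thaw cycles, spin at 20,000 g for 20 minutes at 4 °C, and adjust to 2 mg/mL.

Incubate with inhibitor (10 to 30 µM) or matched DMSO for 20 minutes at room temperature. Heat 50 µL aliquots for 3 minutes at eight temperatures spanning 40 to 67 °C, cool for 3 minutes and spin again. Blot equal supernatant volumes, avoiding the pellet.

A reproducible shift of 2 °C or more across three runs supports engagement. Follow with a dose series where about 80% of the untreated protein disappears, ideally including an inactive analogue.

If nothing shifts, try adding SAM to both arms, since some inhibitors need it bound.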